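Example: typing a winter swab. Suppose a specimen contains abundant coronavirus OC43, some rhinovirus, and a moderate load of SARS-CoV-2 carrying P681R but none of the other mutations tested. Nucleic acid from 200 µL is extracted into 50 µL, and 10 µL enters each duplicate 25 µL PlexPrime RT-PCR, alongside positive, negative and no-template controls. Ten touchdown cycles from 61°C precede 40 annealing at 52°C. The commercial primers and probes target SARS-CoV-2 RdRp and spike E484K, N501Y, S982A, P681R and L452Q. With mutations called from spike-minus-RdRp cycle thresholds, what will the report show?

A signal requires both primers and the detection oligonucleotides to match the same short stretch of sequence, and the touchdown cycles favour well-matched priming. Could abundant OC43 cross-react once annealing drops to 52°C? Its spike is highly divergent, and even its more conserved RdRp differs at roughly a third of positions, far too many to satisfy all those matches. Rhinovirus is more distant still. Neither will generate signal or appreciably shift the cycle thresholds.

Both duplicates will therefore amplify RdRp and P681R, with a cycle threshold difference inside the calling range. With valid controls, the report will read SARS-CoV-2 detected, P681R detected, and E484K, N501Y, S982A and L452Q not detected. The other two viruses will go unreported.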